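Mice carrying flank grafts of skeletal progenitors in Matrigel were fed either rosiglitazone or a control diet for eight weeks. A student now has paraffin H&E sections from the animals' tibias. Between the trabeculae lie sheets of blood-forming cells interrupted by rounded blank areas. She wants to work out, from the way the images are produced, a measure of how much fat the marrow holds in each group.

The usual approach treats rounded blanks as fat, which fails when implanted gel contributes blanks of its own. After excluding vessels and tears, blank area equals extracted fat area plus gel area. Within a Matrigel graft, separating those terms requires perilipin and lipid stains, and the surrounding cells might be inflammatory. These sections, however, are native tibial marrow, far from the implant. The gel term is zero, so blank area estimates adipocyte area. She can divide it by total marrow area, average across sections for each mouse, and compare diets as usual.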